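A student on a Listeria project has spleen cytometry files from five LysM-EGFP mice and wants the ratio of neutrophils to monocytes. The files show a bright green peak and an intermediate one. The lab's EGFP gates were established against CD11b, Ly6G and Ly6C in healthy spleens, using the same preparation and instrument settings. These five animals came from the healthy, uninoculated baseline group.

A cell's green signal reflects its lysozyme promoter activity, so its brightness depends on both its type and its state. Each type therefore produces a distribution of intensities under a given condition.

Let n(i) and m(i) be the fractions of neutrophils and monocytes falling in bin i. If the types are equally common, the best rule assigns each bin to the type with the larger fraction and misclassifies the other. Summing over bins gives a minimum error of ½ Σ min[n(i), m(i)]. Brightness thus identifies cells well wherever independently defined populations barely overlap.

During established splenic Listeria infection, the two distributions are expected to nearly coincide, so that error becomes large and a resting gate fails. These five mice, however, were never inoculated. Their tissue, condition and settings match those in which the gates were checked against surface markers.

The student should apply the existing gates as usual. For each mouse, the number of EGFP-high events divided by the number of EGFP-intermediate events gives the requested ratio, and no further validation is needed.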